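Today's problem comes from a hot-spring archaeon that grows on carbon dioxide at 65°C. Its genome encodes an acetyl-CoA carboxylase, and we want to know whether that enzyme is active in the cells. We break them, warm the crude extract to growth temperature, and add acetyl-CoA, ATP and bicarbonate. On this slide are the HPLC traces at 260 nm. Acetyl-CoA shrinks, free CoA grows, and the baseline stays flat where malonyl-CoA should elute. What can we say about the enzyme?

We can say very little until we have looked for malonate. A hot extract can hydrolyze malonyl-CoA so quickly that it never builds up. Your detector sees the CoA portion, so the released acid passes unnoticed. Searching further along the pathway may fail too, because the product can be gone before the next enzyme touches it. So go first to the product's own free acid, and use labeled bicarbonate to show where it came from.

Here is the procedure. Incubate extract at 65°C in 100 mM Tris, pH 7.8, with 1 mM acetyl-CoA, 40 mM NaH¹³CO₃, and 5 mM each of ATP, MgCl₂ and dithioerythritol. Prepare one control without ATP and another without acetyl-CoA. Stop samples at zero, five and ten minutes, and dry them under nitrogen. Keep hot acid away from them, because it can decarboxylate malonate. Add equal volumes of MTBSTFA and anhydrous acetonitrile, heat for thirty minutes at 70°C, and run GC-MS.

Locate malonate with a standard and follow its [M−57]⁺ ion, calculated at m/z 275 unlabeled and 276 labeled. Natural isotopes already give a 276 signal of nearly a quarter of the 275 signal, so measure that ratio on your unlabeled standard and subtract the contribution. You want to see labeled malonate that rises with time and needs both ATP and acetyl-CoA. That is qualitative evidence of activity. For a rate, you must also calibrate recovery and count the remaining thioester and downstream products.

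Experience with this approach is narrow, and we are borrowing it from propionyl-CoA carboxylase, so check it by spiking malonyl-CoA into your own hot extract. If the spike persists, HPLC was adequate and the flat trace needs another explanation. If it vanishes without giving malonate, follow downstream products. If it quickly turns into malonate, our slide could never have ruled the enzyme out.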